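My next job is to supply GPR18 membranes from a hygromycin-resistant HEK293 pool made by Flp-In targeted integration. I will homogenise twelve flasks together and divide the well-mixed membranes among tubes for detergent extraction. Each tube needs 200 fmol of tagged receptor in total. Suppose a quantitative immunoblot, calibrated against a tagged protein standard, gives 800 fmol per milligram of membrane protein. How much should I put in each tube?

All twelve flasks go into one homogenate, and the specification is total receptor per tube. That settles which measurement I need.

I remember that HEK293 Flp-In pools carry very uneven amounts of GPR18, with some cells showing none detectable despite surviving selection. This causes trouble when someone assigns the average to individual cells, for instance to predict how many will respond. For that job I would stain the pool beside untransfected parental cells and look at the distribution.

Here, membranes from high, low and negative cells are mixed before I measure or dispense anything. The immunoblot samples the same suspension that goes into the tubes. Whether a few cells made most of the receptor or all contributed equally, a milligram of this suspension contains the measured amount. Staining cells could not change the calculation.

So I divide 200 fmol by 800 fmol/mg and get 0.25 mg. I'll keep the suspension mixed and dispense 250 micrograms of membrane protein into each tube.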